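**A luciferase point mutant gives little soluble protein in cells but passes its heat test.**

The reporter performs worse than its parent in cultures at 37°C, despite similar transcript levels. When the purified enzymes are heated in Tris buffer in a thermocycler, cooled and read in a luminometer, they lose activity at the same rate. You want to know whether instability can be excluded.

It cannot yet be excluded. Dilute buffer lacks the macromolecular crowding that promotes aggregation in cells, so a fragile mutant can pass.

Repeat the heating with parent and mutant, each in buffer alone and in 30% (w/v) Ficoll 70. Equalize Ficoll by dilution before reading, and express activity relative to matching unheated samples. Calculate the mutant-to-parent half-life ratio for each medium. A reproducibly lower ratio in Ficoll reveals a weakness the original test missed. This cause is not widely documented, so keep other explanations open until you have checked.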